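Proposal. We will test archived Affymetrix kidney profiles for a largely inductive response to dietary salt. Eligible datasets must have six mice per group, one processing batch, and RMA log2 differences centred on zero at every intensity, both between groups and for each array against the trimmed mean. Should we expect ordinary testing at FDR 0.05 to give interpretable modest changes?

Review. Modest effects within a one-sided response can be treacherous, since normalizing unbalanced samples probably biases unchanged values according to their strength. After RMA, such skew can dominate a gene list, and calls for lowess correction on an iteratively selected, globally rank-invariant set.

However, it works by pulling the bulk of genes away from zero over some intensity range. Your eligibility rule amounts to requiring flat M-versus-A plots, so a correction curve would have almost nothing to subtract. Expect any modest hits to be interpretable, with the usual allowance for false discoveries, and test the RMA values as proposed.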